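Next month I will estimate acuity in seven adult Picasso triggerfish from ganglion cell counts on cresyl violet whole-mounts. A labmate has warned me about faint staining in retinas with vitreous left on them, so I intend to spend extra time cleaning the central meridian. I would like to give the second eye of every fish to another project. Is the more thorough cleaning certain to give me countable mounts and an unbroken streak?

No, although it is the right first move. Vitreous can be particularly stubborn along that meridian, and mounts retaining it can be too weakly stained to count. The odds favour the remnants as the reason, which makes cleaning a good prospect without making it a guarantee. An unbroken streak is less assured still, since gaps could come from coarse sampling, undercounted crowded cells or the retina itself.

Note any remnants, then compare the stain over the meridian and expected peak with the periphery before you count. Leave faint areas as missing data and try a more thoroughly cleared spare. Ordinary peripheral densities are no reassurance, and missing half the peak cells would reduce acuity by about 30%.

If unevenness or gaps appear, pair an especially well-cleared retina with a routinely prepared partner in a few fish. Stain together and count blind on identical grids. Pale, sparse patches that track remnants and vanish with clearing indicate vitreous. Also resample the peak at half the grid size.

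Keep the second eyes until you have enough mounts stained evenly across the streak and peak.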